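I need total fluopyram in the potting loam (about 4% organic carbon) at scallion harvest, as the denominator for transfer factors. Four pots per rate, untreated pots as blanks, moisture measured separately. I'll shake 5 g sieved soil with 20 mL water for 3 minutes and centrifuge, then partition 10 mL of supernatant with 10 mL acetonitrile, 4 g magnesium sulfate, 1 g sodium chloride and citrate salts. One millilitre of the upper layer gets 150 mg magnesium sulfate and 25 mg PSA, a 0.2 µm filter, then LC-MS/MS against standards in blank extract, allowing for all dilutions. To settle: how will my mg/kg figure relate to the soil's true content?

The acetonitrile never touches the soil, so I recover only what water releases. Fluopyram's Koc is roughly 300 L/kg, giving a Kd near 12 L/kg at 4% organic carbon. At equilibrium, the dissolved fraction would be about 20/(20 + 5 × 12), or one quarter, and three minutes will probably release less from aged residues. Standards in blank extract correct for ionization effects but cannot correct this loss.

I should instead shake the wetted soil itself with acetonitrile before adding salts, and check recovery with aged spikes. As written, my figure will be roughly a quarter of the true content or less, inflating transfer factors about fourfold or more.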